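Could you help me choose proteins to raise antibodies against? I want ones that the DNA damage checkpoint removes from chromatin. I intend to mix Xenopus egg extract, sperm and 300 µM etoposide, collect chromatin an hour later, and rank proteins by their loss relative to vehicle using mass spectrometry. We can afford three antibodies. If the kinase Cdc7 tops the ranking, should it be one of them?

Hold the order, because that ranking could include checkpoint-independent losses. In frog egg extract, your dosing schedule yields undersized nuclei and a Cdc7 deficit that blocking the checkpoint doesn't repair. Findings vary among labs, so run a pilot.

Give vehicle or etoposide at 0 or 30 minutes, each with and without 5 mM caffeine to inhibit the checkpoint. Assess nuclear size, chromatin Cdc7 and the checkpoint marker phospho-Chk1. If the defects are confined to early dosing and late dosing still induces phospho-Chk1, use late dosing for the screen. Then choose proteins whose binding caffeine restores.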